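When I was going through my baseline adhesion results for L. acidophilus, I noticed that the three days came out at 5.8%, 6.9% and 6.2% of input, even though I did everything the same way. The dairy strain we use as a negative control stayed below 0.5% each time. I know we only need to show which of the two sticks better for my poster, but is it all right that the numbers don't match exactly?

Yes, that's completely fine. Results of 5.8%, 6.9% and 6.2% are very good agreement for an adhesion assay, and you don't need to repeat anything for your poster.

Even with identical technique, cultures and washes differ slightly each day. Counting alone can explain a spread like yours: if you use plate counts, a plate with 100 colonies carries about 10% sampling error, and your days vary by about 9% of their mean. Meanwhile, L. acidophilus adhered more than ten times as well as the dairy strain every time, so the comparison is clear.

Here is how I'd present it:

- Report the mean and standard deviation as 6.3 ± 0.6% of input, with n = 3 independent experiments. If you ran replicate wells, average them within each day, since the day is your independent replicate.
- Plot the three individual points for each strain with a line at the mean, and start the axis at zero.
- Use the dairy strain's measured values if you have them. If any were too low to count, mark them as below the detection limit and state that limit.
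- If a p value is expected, use a paired t test on the log-transformed daily values, provided both strains were measurable and run side by side. The plot is convincing without one.

Your caption could read: "L. acidophilus adhered at 6.3 ± 0.6% of input (mean ± SD, three independent experiments), compared with less than 0.5% for the dairy control strain." Add the cell type or surface, bacterial dose and incubation time, and the figure is ready.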